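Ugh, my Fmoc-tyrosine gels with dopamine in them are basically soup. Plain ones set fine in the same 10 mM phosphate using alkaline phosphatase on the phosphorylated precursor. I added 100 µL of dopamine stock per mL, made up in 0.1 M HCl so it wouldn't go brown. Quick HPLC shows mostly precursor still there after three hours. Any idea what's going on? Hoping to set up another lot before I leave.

The HCl is almost certainly the problem. You've added about 9 mM acid to about 9 mM phosphate, enough to drop the pH to roughly 3 to 6, depending on where it started. Alkaline phosphatase barely works there, which fits the leftover precursor. Spot some soup on pH paper alongside a plain gel to confirm.

For tonight's lot:

1. Dissolve dopamine hydrochloride in cold, nitrogen-purged water just before use. If you want some acid for protection, 1 mM HCl is plenty.
2. Add it to the precursor, check the pH and adjust to match your working gels. Aim for about 7.4 if they set there, since dopamine browns much faster above 8.
3. Add fresh enzyme last, mix briefly, flush with nitrogen, cap and wrap in foil.
4. Set up a plain control with the same added volume of water, to check that dilution hasn't taken you below the gelling concentration.
5. If you have spare precursor, make one vial with 100 µL of 0.1 M HCl per mL and no dopamine. Soup there shows that acid alone explains it.

If you must use the existing stock, add an equal volume of 0.1 M NaOH to the precursor first, then mix in the dopamine quickly and check the pH before adding enzyme. Fresh stock is safer, because even brief exposure to alkali starts the oxidation. About 1 mM sodium ascorbate will slow browning, provided it won't interfere with your later assays.

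Should conversion still be slow at the right pH, try two to three times the enzyme and leave it overnight. Avoid strengthening the phosphate, which inhibits the enzyme. If HPLC shows full conversion but there's still no gel, dopamine is affecting assembly, so lower its loading or raise the precursor concentration.

Today's soup may be rescuable too. Bring it back to pH with dilute NaOH, add fresh enzyme and see whether it has set by morning.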